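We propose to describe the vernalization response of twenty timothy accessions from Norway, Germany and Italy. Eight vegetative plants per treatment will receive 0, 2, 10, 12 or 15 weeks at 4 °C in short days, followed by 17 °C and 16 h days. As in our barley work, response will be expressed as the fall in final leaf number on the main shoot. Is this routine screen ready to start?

Review. The screen carries an index from one species to another, along with the assumption that it still follows the event of interest. Where that connection is loose, a large change in the event produces only a small change in the index, and quite different materials look alike.

In barley, leaf number follows the timing of the floral transition. In timothy, cold can nearly halve the time to heading while the count barely moves. Plants that never flower may also make few leaves, possibly because their growth is diverted into side tillers. The proposal would thus understate the responses and label some cold-requiring accessions unresponsive.

I would keep the treatments and replace the endpoint before starting, because an unchanged leaf number leaves timothy's cold requirement undetermined. Follow heading date and the proportion of plants heading for about 100 days. Classify tillers as vegetative, elongating or generative, and calculate the generative percentage separately for main and side tillers. Include known northern and southern checks, and repeat the trial.

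Call an accession unresponsive if cold changes neither the speed nor the completeness of heading, facultative if it improves either, and cold-requiring if only chilled plants head. Report every class as applying at 16 h, because 20 h days can let northern types flower without chilling.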